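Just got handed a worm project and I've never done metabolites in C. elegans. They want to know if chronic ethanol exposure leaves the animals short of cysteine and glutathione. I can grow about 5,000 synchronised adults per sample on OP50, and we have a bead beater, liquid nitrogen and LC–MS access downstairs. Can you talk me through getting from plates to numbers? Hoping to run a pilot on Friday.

Your 5,000 adults should be plenty. I'd wash quickly, freeze, and bead-beat in methanol with N-ethylmaleimide (NEM), which protects thiols from oxidation. For Friday, aim for four independent populations per condition.

1. Talk to the facility now about measuring cysteine-NEM, glutathione-NEM, cystine and GSSG. You'll need standards, ideally with labelled versions.
2. Use the project's ethanol dose, or start around 200 mM for 24 to 48 hours from L4 on sealed plates. Keep food plentiful and match developmental stage, since ethanol can slow growth.
3. Rinse worms off in M9, let adults settle for about two minutes and wash three times to remove bacteria and larvae. Keep the timing identical and under about 15 minutes. Count an aliquot, remove the liquid and freeze in liquid nitrogen. Store at −80 °C.
4. Add 500 µL of cold 80% methanol containing fresh 20 mM NEM, ammonium acetate (10 mM, near pH 7) and internal standards to each frozen pellet. Beat with 0.5 mm zirconia beads for three 30 second bursts, cooling between them. Check a spare sample under the microscope for broken cuticles.
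5. Leave on ice for 30 minutes, then spin at 16,000 g for 10 minutes at 4 °C. Submit the supernatant for HILIC, or dilute it for C18, with a blank and pooled QC. Glutathione may need extra dilution.
6. Quantify against standards treated identically. Dissolve the pellet in dilute NaOH for a BCA assay and report nmol per mg protein, since treated worms may be smaller. Include total glutathione (GSH plus twice GSSG) to distinguish depletion from oxidation.

Process a worm-free OP50 plate to check carryover. Live bacteria also metabolise ethanol, so confirm any effect on killed food.

Report cysteine-NEM as total available cysteine. Acetaldehyde from ethanol binds cysteine reversibly and NEM extraction may release it, hiding a shortage of free cysteine. Whether that matters in worms is uncertain, so freeze a spare portion of each sample on Friday. If cysteine looks unchanged, extract those without NEM and ask the facility to look for a rise in the adduct, 2-methylthiazolidine-4-carboxylic acid (m/z 148.04, positive mode).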